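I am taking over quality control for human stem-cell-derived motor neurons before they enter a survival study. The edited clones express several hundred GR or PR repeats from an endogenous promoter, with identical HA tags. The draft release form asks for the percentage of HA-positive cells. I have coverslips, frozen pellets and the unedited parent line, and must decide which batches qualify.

That form assumes that a cell making the protein will stain. Long polyPR in knock-in mouse tissue can break this assumption: HA and PR antibodies may both show nothing while HA-polyGR is plain to see. The evidence is limited, its cause is unsettled, and cultured human neurons may differ. Comparing pellets with coverslips from one batch will tell me.

For release, I want two measurements. One is RT-qPCR spanning a shared exon junction and the tag, avoiding both the repeat and the unedited allele. The more important is a sensitive PR sandwich immunoassay on pellets sonicated in RIPA containing 2% SDS. Parental cells will set the baseline, and GR cells will reveal cross-reactivity.

I will still try both stains, using GR neurons to validate HA and, if available, known PR aggregates to validate anti-PR. Working controls will not turn two blank stains into proof of absence. A batch with transcript and specific lysate signal passes the expression check, and I will mark its positive-cell percentage as unmeasurable if imaging stays at baseline.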